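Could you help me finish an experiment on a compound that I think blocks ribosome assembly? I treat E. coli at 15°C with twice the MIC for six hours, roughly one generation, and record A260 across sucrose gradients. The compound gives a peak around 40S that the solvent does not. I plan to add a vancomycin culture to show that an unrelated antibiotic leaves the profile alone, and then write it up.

Writing this up now could mistake cell damage for blocked assembly. Under your conditions vancomycin itself may give a particle near 40S, just where real 50S precursors run. Support for this is limited, and lysis is only the suspected cause, so see what your own control does.

Your most useful change is to sample earlier. Add [14C]-uridine with each treatment and harvest at about five minutes, one hour and six hours, reading counts and A260. Include solvent, vancomycin and chloramphenicol throughout, since translation inhibitors also create abnormal particles. Follow turbidity and RNA release. If cells lyse or vancomycin develops a peak, rely on the earlier harvests.

Next, examine any early particle for unprocessed rRNA against matching solvent fractions, and for assembly factors such as DeaD. Missing ribosomal proteins alone could mean degradation.

Then remove the compound and chase with a 1000-fold excess of unlabeled uridine for three hours, alongside a solvent chase. Productive precursors will pass their label into mature particles. Call the effect direct only if bulk translation, cell-free translation and ribosomal protein synthesis persist above the MIC.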